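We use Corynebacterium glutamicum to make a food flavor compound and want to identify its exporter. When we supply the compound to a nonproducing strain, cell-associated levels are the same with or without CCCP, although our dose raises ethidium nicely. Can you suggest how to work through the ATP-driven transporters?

Include proton-driven transporters too. CCCP can raise ethidium yet miss another substrate's export, although the evidence is limited and comes from mycobacteria. Knock down candidates across families, then calculate depleted over undepleted accumulation separately in live and paraformaldehyde-fixed cells. An increase only in live cells suggests efflux, while an increase in both suggests leakiness. Confirm that active transporter reverses it and similarly expressed inactive protein does not. Validate fixation with ethidium in your organism, and distrust the comparison if your compound's uptake or breakdown requires metabolism.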